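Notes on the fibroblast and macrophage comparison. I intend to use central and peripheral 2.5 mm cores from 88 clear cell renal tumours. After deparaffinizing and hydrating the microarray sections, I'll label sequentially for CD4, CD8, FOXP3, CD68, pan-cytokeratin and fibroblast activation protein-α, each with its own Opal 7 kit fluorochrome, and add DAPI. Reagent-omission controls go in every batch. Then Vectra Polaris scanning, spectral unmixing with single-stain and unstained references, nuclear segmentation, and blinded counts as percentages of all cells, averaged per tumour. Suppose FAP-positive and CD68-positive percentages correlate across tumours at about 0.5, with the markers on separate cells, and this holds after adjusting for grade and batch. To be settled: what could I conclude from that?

Antibody carry-over or spectral bleed could create a correlation, but would put both signals on the same cells. Here they are on separate cells, with unmixing references and omission controls, so that explanation is unlikely. Averaging cores gives 88 independent observations, for which a correlation of 0.5 has a 95% interval of roughly 0.3–0.65, and grade and batch do not account for it. I could conclude that tumours with a larger share of FAP-positive cells, presumably activated fibroblasts, tend to have a larger share of CD68-positive macrophages. This is a moderate association in tumour composition, which leaves open whether one population recruits the other or both accompany more abundant stroma.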